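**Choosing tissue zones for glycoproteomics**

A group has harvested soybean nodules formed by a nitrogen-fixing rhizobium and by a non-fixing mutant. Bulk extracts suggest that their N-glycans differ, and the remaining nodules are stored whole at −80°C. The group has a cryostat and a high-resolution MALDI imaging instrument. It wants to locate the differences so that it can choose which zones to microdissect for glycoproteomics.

The choice of zones depends on a usable glycan map, so begin with formalin fixation and paraffin embedding. Fresh-frozen sections can yield no N-glycans, probably because uncrosslinked glycoproteins wash away or their glycans remain inaccessible. Nodules frozen whole can still be fixed.

1. Fix in 10% formalin for 24 hours and rinse in cold running water for 30 minutes.
2. Dehydrate for one hour each in 70% and 80% ethanol.
3. Use two baths each (60, then 90 minutes) of 95% ethanol, absolute ethanol, xylene and 60°C paraffin, then embed.
4. Mount 7 µm sections of both groups on one indium tin oxide slide.
5. Heat for one hour at 60°C, dewax in two three-minute xylene baths, and rehydrate through graded ethanol to water.
6. Steam for 30 minutes in citraconic buffer near pH 3. Desiccate without the customary water exchange, because the releasing enzyme, PNGase H+, prefers about pH 2.6.
7. Spray the enzyme at about 100 U/mL (25 µL/min, 15 passes) and incubate in a humid chamber for two hours at 37°C.
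8. Spray CHCA matrix (7 mg/mL in 50% acetonitrile with 0.1% trifluoroacetic acid) and image in positive mode with 50 µm pixels.
9. Annotate sodium adducts within 3 ppm, rejecting sialylated matches, plain hexose oligomers and off-tissue signals.

The evidence against frozen sections is thin, and laboratories report mixed results, so test a pilot section first. It should show xylosylated and core-fucosylated glycans, with no signal in cracks. If it is nearly blank, examine fixation, retrieval and acidity. Once it passes, select zones that differ consistently across replicate nodules.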